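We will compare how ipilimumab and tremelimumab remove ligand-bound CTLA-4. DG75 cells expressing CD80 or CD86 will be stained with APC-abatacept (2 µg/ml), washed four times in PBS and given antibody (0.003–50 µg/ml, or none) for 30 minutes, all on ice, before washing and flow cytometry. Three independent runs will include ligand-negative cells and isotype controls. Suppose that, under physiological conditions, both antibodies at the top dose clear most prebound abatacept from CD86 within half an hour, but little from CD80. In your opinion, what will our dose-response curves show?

My first instinct is that CD86 curves should fall while CD80 curves stay high, but that pattern belongs to physiological conditions, and these cells stay on ice. These antibodies bind at CTLA-4's ligand-binding face, so they mainly capture sites that have already let go. Abatacept is bivalent, so removal needs both arms to release before either rebinds. Cooling should slow that release, and four washes will have selected the most stably bound molecules.

Would normalising to no antibody cancel this? It corrects for starting signal and spontaneous loss, but cannot restore dissociation that never happened. Nor does chilling both lines preserve their difference, since CD80 already shows little loss. If 80% leaves CD86 in 30 minutes when warm, a roughly tenfold slowdown, plausible for this temperature drop, leaves only about 15% removed. Extra antibody cannot overcome that limit.

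I therefore expect nearly flat curves for both antibodies on both ligands, with at most a modest top-dose dip on CD86 and no useful IC50 values. To compare the antibodies, I would stain and wash cold, then run the antibody step at 37°C alongside the ice arm, with matched no-antibody controls and a check that internalised APC is not masking removal.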